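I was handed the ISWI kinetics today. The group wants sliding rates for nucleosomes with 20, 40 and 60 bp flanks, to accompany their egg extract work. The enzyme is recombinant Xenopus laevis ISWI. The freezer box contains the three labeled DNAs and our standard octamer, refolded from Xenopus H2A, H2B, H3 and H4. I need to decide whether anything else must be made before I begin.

Could the octamer distort my rates? That worry arises when enzyme and histones come from divergent species. Yeast INO80, for instance, is tens of times slower on frog nucleosomes even though it still reads flank length properly. Here, however, the enzyme is from Xenopus, and so are all four histones. They already match, so I have no reason to prepare another set. I will assemble the three substrates from stock, run single-turnover time courses with saturating enzyme under identical conditions, and fit each to an exponential to get its rate constant.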